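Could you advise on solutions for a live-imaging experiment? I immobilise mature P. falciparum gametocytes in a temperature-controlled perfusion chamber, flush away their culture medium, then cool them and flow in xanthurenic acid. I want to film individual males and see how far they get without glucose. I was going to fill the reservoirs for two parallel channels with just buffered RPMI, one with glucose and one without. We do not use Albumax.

Put 50 µL human serum into every 50 mL of perfusate, including the flushing solutions. Perfusion with bare RPMI strips away serum, and males then exflagellate inconsistently however much glucose they have. You could not confidently attribute a stalled cell to glucose withdrawal. This 0.1% supplement should keep the fed channel fully active while adding just 5 µM or so of glucose. A half-maximal response needs about twenty times that, whereas ordinary 10% serum would feed the cells completely.

Give one channel 11.1 mM glucose. Flush both at 37°C for the same short time, thoroughly clearing the tubing too. Then switch to matching solutions containing 100 µM xanthurenic acid, cool to room temperature and film for 20 minutes. Score beating flagella, because starved males still round up before they arrest.

The serum level has limited testing behind it, so verify it in your chamber on three separate cultures. The fed channel should match a reference with glucose and 10% serum, and the starved channel should show no exflagellation. If either check fails, titrate the serum under both conditions.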